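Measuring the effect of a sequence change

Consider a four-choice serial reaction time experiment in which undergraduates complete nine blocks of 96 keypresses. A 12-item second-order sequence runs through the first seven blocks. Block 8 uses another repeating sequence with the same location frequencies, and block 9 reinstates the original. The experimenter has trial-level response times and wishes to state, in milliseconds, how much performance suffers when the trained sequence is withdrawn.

The unit of analysis should be the cycle, meaning one pass through the sequence. Participants already know the rules the sequences share, and their predictions begin shifting within two or three cycles. Comparable readjustment follows reinstatement. Subtracting blocks 7 and 9 from block 8 therefore probably understates disruption from both sides.

Specify the windows first: let E be the median correct response time on trials 3–26 of a block, and L the median on trials 73–96. Plot cycle medians across blocks 7 to 9, then calculate three scores for each participant.

Initial cost = E8 − L7

Adaptation = (E8 − L8) − (E7 − L7)

Recovery = E9 − L9

Where training shows rest or warm-up effects, use E8 − E7 for initial cost. Block 9 should contribute to drift correction only from trial 37 onwards.

The windows are suggestions drawn from sparse gaze evidence, and the bias in milliseconds is unknown. Estimate it by subtracting the whole-block cost from the initial cost, using comparable baselines. A flat transfer curve favours the more precise whole-block score.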